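When AlphaFold 3 models human PAR1, a G protein-coupled receptor, without binding partners, it frequently inserts the receptor's disordered C-terminal tail into the intracellular cavity where G protein or arrestin binds. If you submit the full sequence and ignore disordered regions, you can therefore mistake an occupied cavity for an empty one.

The inserted tail probably shifts the surrounding helices, although in some receptor forms it may simply fill a cavity that is already open. Without the tail, the predicted cavity is wide in PAR1 cleaved by thrombin but tends to be narrow in PAR1 cleaved by activated protein C. Deleting the tail's coordinates afterward moves nothing else, so measuring its effect requires a new prediction.

Before interpreting an opening or comparing receptor forms, run this check.

1. Generate about 25 partner-free models per form with the tail included, and count those with tail residues in the cavity. If there are none, keep the tail and look again in your final ensemble.

2. If some tails insert, try removing the tail from the input and rerunning the same seeds. Cut after helix 8, the short helix following the last membrane-spanning one. For PAR1, ending at residue 390 in full-length numbering is a workable choice. Confirm that helix 8 still folds and that a slightly different cut gives similar results.

3. Compare the distributions of cavity widths with and without the tail, including the share of narrow models. In PAR1, you can use the alpha-carbon distances between residues 200 and 314 and between residues 290 and 375.

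4. If the distribution shifts in any form, use the same truncation for every form and report the shift. Bear in mind that truncation also discards any real tail interactions. If the distributions match, and still match at the final ensemble size, either input will serve for that measurement.

A workable final ensemble contains 100 models per form, from 20 seeds with five models each. Treat differences between forms as hypotheses for experiments, because model frequencies are not equilibrium populations.

Whether insertion happens in other receptors or with other predictors isn't established. Looking is cheap, so inspect the models whenever a flexible tail or loop could reach a pocket you are measuring.

The full sequence remains appropriate when the tail is too short to reach the cavity or you only want the overall fold. You also need the tail when studying its own interactions, such as phosphorylation-dependent arrestin binding. For partner-free cavity measurements, look at where the tail goes, and truncate it if it inserts and changes the distances.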